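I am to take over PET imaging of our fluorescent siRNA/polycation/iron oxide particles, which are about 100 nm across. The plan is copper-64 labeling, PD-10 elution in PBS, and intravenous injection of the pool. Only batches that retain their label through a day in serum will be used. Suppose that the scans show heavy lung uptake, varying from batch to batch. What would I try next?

Escaping copper is what everyone will suggest, but the serum requirement makes a loose label a poor first suspect.

What strikes me is that I would be treating the cleanup as though it only removed things. It also gives a delicate, charge-built structure new surfaces and new ionic conditions, either of which might encourage neighbors to stick. These particles can indeed come off a PD-10 with a micron-sized second population. The resin and weak repulsion in PBS are probably to blame. Clumps caught in pulmonary capillaries would push my lung values up, and I might decide that the synthesis was unreliable when the trouble came later.

So I would put the pooled fractions through a sterile 0.22 µm PVDF filter, and I may as well do so from the first batch. Losing about a fifth is affordable. I'll rehearse with cold copper, sizing after labeling, desalting and filtration, and look for one final peak with a polydispersity index under about 0.3. Better scans should follow, though the evidence is for size alone. On imaging days I'll measure activity and calibrated fluorescence in the filtrate, and only then work out the injection volumes.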